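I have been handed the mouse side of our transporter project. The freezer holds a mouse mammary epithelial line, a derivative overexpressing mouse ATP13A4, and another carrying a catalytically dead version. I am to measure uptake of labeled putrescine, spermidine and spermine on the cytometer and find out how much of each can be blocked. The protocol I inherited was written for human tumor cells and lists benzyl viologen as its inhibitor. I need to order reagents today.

A polyamine uptake signal can be sensitive to an inhibitor in one cell line and insensitive in another. Benzyl viologen can lower native uptake in tumor cells while doing nothing detectable to uptake driven by overexpressed ATP13A4. If I simply copy the protocol, I could mistake an ineffective drug for an inactive mouse protein.

So I will order MGBG, methylglyoxal bis(guanylhydrazone). As a competing substrate, it can reduce uptake of all three probes. Its support in overexpressers comes from just one cell background, so I will pilot it beside benzyl viologen in these mouse cells.

For each probe, I need parental, wild-type and dead-mutant cells, with and without blocker, plus unstained samples. I will heat-inactivate the serum to limit polyamine oxidation. I will leave out aminoguanidine as a precaution, since it inhibits nitric oxide synthase, which supports endosomal uptake.

The cells will get 10 µM MGBG for 30 minutes, followed by 1 µM BODIPY-polyamine for two hours. The benzyl viologen arm will get its usual pretreatment of 1 mM for 90 minutes. Then I will wash, collect mean fluorescence and subtract the unstained values.

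My measure of transport is the gap between wild-type and mutant cells. The fraction blocked is one minus the ratio of the gap with drug to the gap with vehicle. If a large gap survives a drug unchanged, I will doubt the drug and trust the genetics. MGBG should narrow it while hardly affecting the control lines.

I also need a viability dye, because overexpressers tolerate MGBG poorly, and that limits any upward titration. Flooding them with unlabeled spermine is a poor fallback, as even low micromolar amounts can kill many within a day. Finally, MGBG is not selective and also inhibits polyamine synthesis, so my claim about mouse ATP13A4 must rest on the mutant.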